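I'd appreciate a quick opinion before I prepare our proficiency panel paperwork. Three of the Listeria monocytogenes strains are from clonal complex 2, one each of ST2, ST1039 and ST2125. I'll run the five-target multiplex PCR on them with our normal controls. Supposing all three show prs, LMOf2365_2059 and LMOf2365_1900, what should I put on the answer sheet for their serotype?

Put 4b. Clonal complex 2 does contain strains that this PCR misreads: ST782 is serotype 4b but lacks LMOf2365_1900, so it looks like 1/2b however often you repeat the reaction. That is one reason a 1/2b profile from an unplaced isolate needs core-genome typing or O and H serology. The pattern you describe includes LMOf2365_1900, and members of this complex with the full pattern are correctly called 4b. Check that your controls behave, record the three bands and enter 4b without further testing.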